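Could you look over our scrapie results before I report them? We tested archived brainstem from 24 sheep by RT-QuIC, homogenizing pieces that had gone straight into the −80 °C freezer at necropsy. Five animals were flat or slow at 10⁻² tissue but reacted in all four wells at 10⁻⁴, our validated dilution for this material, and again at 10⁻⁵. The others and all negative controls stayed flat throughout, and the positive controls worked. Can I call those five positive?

Yes, provided they meet your established fluorescence and time cutoffs.

Archived brain needs different handling when it has been formalin-fixed, embedded in paraffin and dewaxed. Concentrated homogenate then tends to amplify, and the concern becomes false signal in negatives, including prions carried over on the microtome. That material calls for new blades for both trimming and sampling, followed by one calling dilution chosen against many matched negatives.

Your pieces went directly into the freezer and were never dewaxed or sectioned. Concentrated frozen brain inhibits RT-QuIC, so a poor response at 10⁻² that strengthens on dilution has its ordinary explanation. Proceed as you normally would.

1. Confirm that each plate's controls meet your acceptance criteria.
2. Score all 24 sheep at your validated dilution with your existing threshold and replicate rule.
3. Report the five as positive, noting that their results at 10⁻² are consistent with inhibition.
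4. Report the remaining animals as having no seeding activity detected.

Nothing you describe calls for resampling or a new threshold.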